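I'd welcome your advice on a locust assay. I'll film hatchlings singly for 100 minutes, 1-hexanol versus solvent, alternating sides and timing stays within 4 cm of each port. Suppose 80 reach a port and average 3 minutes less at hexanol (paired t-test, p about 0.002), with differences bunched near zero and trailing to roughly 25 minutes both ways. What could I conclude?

Your differences are peaked and heavy-tailed, so it is fair to ask whether the t-test can be trusted. What matters is whether their mean is approximately normally distributed, and with 80 independent animals and tails running similarly both ways, it should be. Your figures imply a t of about 3.2 and a standard deviation of roughly 8.4 minutes. Even a 25-minute animal shifts the mean by only about 0.3 minutes, so one or two extremes cannot account for it. The p value would have to be wrong by about 25-fold to lose significance, which is implausible with this shape. A sign-flip permutation test should give much the same answer.

Leaving out animals that reached neither port limits the population you are describing, but it doesn't favor either port, and alternating sides takes care of a fixed positional bias.

You can conclude that hatchlings that reach a port spend less time near 1-hexanol than near solvent, by about 3 minutes on average, with a rough 95% confidence interval of 1 to 5 minutes. That supports modest avoidance at this concentration. It doesn't mean that every hatchling avoids it, or tell you whether they approach less often or leave sooner, which entry counts and visit lengths would distinguish.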